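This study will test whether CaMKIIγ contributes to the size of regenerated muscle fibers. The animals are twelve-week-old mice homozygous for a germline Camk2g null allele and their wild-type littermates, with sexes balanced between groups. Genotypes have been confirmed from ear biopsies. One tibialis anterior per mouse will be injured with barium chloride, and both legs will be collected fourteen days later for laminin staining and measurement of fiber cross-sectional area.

The standard analysis compares genotypes after one injury, which can underestimate an effect if protein made before gene deletion is still present. That risk arises with tamoxifen-induced deletion, after which CaMKII may linger in quiescent satellite cells for three months or longer, according to preliminary evidence. Such designs call for a preparatory injury, complete regeneration, and confirmed protein loss before the outcome is measured after reinjury.

These mice inherited two null alleles, so their satellite cells never had a working gene from which to build a store of CaMKIIγ. We will therefore use a single injury.

The primary outcome will be the mean area of centrally nucleated fibers on day 14, measured across whole sections by an analyst blinded to genotype. Each mouse will contribute one value. We will fit a linear model with genotype and sex as predictors and report the genotype difference with its 95% confidence interval.

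Uninjured legs will be compared to identify baseline size differences. Because every tissue lacks the gene, we will not attribute any effect specifically to satellite cells.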